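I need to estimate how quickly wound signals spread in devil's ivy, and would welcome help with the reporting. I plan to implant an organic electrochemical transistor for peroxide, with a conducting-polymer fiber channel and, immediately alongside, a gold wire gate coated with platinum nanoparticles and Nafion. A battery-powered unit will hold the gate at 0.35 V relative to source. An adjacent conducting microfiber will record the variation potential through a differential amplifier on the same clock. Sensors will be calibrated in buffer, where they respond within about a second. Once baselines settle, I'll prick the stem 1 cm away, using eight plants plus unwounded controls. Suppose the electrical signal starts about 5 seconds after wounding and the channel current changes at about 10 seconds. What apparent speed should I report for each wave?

I first ask what the stem adds that the calibration buffer lacks. The obvious difference is a voltage swing of tens of millivolts, which could masquerade as peroxide if it appeared between gate and channel. But the battery-powered unit floats and holds the gate relative to the source, and the two electrodes sit side by side, so they ride the tissue potential together. At roughly 2 mm/s, a gap of a few tenths of a millimeter gives only a fraction of a second of mismatch. Any pickup should also begin with the electrical signal at 5 seconds, whereas the current changes 5 seconds later. I think the cancellation holds.

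I also wonder whether the sensor responds more slowly in tissue. Subtracting its one-second response in buffer would raise the speed only from 1.0 to about 1.1 mm/s. Diffusion across roughly 50 micrometers of fluid might add another second or so, which still would not erase the gap.

I would report apparent speeds of about 2 mm/s for the variation potential (10 mm in 5 seconds) and about 1 mm/s for the peroxide wave (10 mm in 10 seconds). I would describe both as wound-to-onset averages that include initiation and detection delays.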